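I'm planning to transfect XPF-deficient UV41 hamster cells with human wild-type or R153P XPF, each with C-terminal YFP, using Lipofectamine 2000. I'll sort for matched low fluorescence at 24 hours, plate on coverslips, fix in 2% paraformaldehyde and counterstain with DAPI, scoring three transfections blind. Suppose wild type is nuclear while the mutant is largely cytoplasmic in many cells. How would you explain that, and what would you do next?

Residue 153 lies in the N-terminal helicase-like region, far from the nuclease site, and proline is a disruptive replacement for arginine. That makes me think of misfolding, which could hinder import or trap the protein in cytoplasmic aggregates. Could the tag or overexpression be responsible? Both constructs carry the same YFP, you are matching them at low expression, and wild type reaches the nucleus under the same handling, so the difference points to the mutation. Free YFP from a clipped fusion would spread through both compartments, which fits poorly with a largely cytoplasmic signal.

XPF works with ERCC1, so I would next stain for a cotransfected, tagged ERCC1 to see whether it is held outside too, and blot soluble and insoluble fractions. Then I would measure UV-induced unscheduled DNA synthesis cell by cell, asking whether cells with more nuclear mutant protein repair better.

My reading is that R153P impairs nuclear accumulation of XPF, probably through misfolding, and the next job is to link that shortage to lost repair.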